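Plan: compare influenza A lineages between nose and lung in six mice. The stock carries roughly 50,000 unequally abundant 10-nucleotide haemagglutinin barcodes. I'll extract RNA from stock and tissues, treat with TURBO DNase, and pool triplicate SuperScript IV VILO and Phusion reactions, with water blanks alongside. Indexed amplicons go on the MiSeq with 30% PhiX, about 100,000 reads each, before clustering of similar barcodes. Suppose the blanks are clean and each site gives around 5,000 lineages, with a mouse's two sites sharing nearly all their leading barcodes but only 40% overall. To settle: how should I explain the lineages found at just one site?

At 100,000 reads, 5,000 lineages average 20 reads each, but abundances are unequal, so many will have only a read or two. A lineage expected to give one read is missed about 37% of the time, and limited RNA input adds further dropout. Even identical populations could therefore share their leading barcodes while differing widely in the tail. Clean blanks don't test this, and pooling the triplicates hides it. I'll sequence independent reverse transcriptions of each RNA separately, then compare within-site and between-site overlap at matched abundance. Unless a lineage is reproducibly present at one site and missing from the other, I should attribute it provisionally to incomplete sampling, without claiming compartmentalization.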